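Surface tests are meant to reveal whether a coating inactivates viruses. They compare coated with bare material, but bare steel can itself sharply reduce recoverable virus over long wet contact. A working coating then seems worthless until inert plastic is included.

Tests of bacteria designed to capture harmless virus particles have a related weakness. Control particles, missing the targeted protein, can be unexpectedly sticky, probably through their sugars, so capture is underestimated. Both yardsticks already do some of what is being measured.

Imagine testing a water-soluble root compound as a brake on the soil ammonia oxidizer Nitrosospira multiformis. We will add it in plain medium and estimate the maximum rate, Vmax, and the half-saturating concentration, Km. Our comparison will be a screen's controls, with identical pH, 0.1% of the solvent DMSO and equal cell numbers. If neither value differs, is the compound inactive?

It might not be. The solvent could be braking the controls, as steel does the coating's job, and two equally slowed cultures would look like no effect.

At 0.1%, DMSO can reduce both apparent values by a tenth to a third while leaving growth intact. This species appears more sensitive than its relative Nitrosomonas europaea. The reason is unknown, and laboratories disagree enough that each should check. Divide about four independent cultures among plain medium, solvent and compound, and raise ammonium until rates level off. Score the compound against plain medium.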